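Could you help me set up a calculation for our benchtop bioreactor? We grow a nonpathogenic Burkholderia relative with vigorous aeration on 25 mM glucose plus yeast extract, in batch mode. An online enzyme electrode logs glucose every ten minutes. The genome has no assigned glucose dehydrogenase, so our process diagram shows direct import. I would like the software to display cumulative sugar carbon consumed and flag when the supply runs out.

The electrode cannot supply either answer alone. These bacteria may oxidize glucose to gluconate, which stays in the broth with all six carbons but gives no glucose signal. That can happen without an annotated dehydrogenase, so your flag could appear with most of the sugar carbon still available.

1. Save medium before inoculation, then withdraw and filter samples through stationary phase. Sample most often as the electrode approaches zero, since gluconate may peak and then be consumed.
2. Assay glucose and gluconate in each filtrate, and check for 2-ketogluconate.
3. Add the three concentrations in mM to obtain S. Enter 6 × [S(0) − S(t)] as net sugar carbon consumed in mmol/L.
4. Declare exhaustion only when S approaches zero, and confirm the timing in replicate runs.

For now, label the display "glucose remaining." The evidence on how much gluconate accumulates is too narrow to justify a fixed software correction. If your samples show negligible oxidation products throughout the run, you can reasonably estimate uptake from the electrode under those conditions.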